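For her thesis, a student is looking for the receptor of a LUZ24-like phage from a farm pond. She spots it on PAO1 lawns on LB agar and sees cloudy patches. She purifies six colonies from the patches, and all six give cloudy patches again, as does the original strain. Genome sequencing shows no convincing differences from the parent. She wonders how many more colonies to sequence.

**Why are more colonies unlikely to help?**

Her isolates behave like the parent and are probably sensitive escapees. Exponential PAO1 in LB displays little Psl, the receptor for related phages. When killing is weak, ordinary cells vastly outnumber resistant mutants, which occur at only a few per hundred thousand.

**What should she do first?**

She should find a medium in which the parent clears. She can grow 10⁵ CFU/mL with and without phage at an MOI of 1 for 24 hours, comparing LB against MOPS with 20 mM acetate, calcium and iron. She wants visible clearing and a small infected curve area relative to the control. Findings differ between laboratories, so this check is necessary.

**How does she then reach the receptor?**

She keeps that medium for every stage, since LB could disguise the difference between parent and mutant. She challenges 90 wells of 10⁴–10⁵ cells with 10⁸ PFU each, streaks independent survivors three times, confirms resistance and sequences them alongside the parent. True receptor mutants lose adsorption, and complementation restores binding and plaques.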